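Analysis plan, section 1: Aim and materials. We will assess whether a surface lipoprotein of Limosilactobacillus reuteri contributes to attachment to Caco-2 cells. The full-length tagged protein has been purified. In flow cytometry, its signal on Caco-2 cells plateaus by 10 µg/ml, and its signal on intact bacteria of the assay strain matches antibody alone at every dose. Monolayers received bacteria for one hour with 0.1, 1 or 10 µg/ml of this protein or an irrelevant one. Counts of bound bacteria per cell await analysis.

Section 2: Analysis and rationale. Added protein can distort an adhesion assay when it binds the bacteria as well as the host cells, because it then links the two and can hide or reverse inhibition. That situation calls for a shortened competitor that binds only the host. Here the protein gives no signal above background on the assay strain, so it has no means of forming such links. We will analyze the experiment as ordinary competition, with no new construct.

Within each independent experiment, R will be the number of bacteria per cell with the test protein divided by the number with the same dose of irrelevant protein. We will report percent inhibition, 100 × (1 − R), with a confidence interval at each dose.

Inhibition that grows with dose will indicate that the protein occupies sites the bacteria use. Since paralogs could use those sites too, deletion and complementation will follow if feasible. The top dose saturates the cells, so unchanged adhesion will suggest that other adhesins suffice on Caco-2, and we will then try a second line.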